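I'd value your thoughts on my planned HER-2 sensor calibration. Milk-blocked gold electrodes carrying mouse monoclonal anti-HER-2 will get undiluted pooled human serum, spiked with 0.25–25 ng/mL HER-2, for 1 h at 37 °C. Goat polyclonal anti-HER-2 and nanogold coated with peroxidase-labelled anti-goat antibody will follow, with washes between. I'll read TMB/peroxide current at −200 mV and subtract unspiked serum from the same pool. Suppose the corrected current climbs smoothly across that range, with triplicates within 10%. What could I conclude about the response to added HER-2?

Let's follow a spiked HER-2 molecule. It lands in serum among abundant proteins and native shed HER-2, then spends an hour at 37 °C diffusing towards the capture antibody. These are comfortable conditions for its extracellular domain, so we expect it to stay recognisable. Once caught, it must hold on through the washes and two further binding steps before peroxidase reports its presence. Some molecules will let go, but with consistent timing we lose a similar fraction at each dose.

Beside it swims the related receptor HER-1. Could that be captured and counted instead? It would need to bind both the monoclonal and the polyclonal, which is unlikely to be efficient. More decisively, every electrode sees the same pool, so HER-1 stays constant while only HER-2 changes. Its signal would be subtracted with the blank, and competition for sites could flatten the slope, but neither would create a rise that tracks our spike.

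Our molecule also has native HER-2 for company, at roughly 10 ng/mL. At the top of the range we are adding a lot, but 0.25 ng/mL is only a few percent extra. Subtraction removes the average background while leaving its noise. If our 10% agreement describes raw currents, that noise could hide the lowest additions. If it describes corrected currents, that is much stronger evidence, provided we include the uncertainty of the blank.

So we can conclude that the sensor gives a repeatable, concentration-dependent response to added HER-2 in this undiluted serum pool, and HER-1 cross-reactivity would not explain it. We should plot the curve against added concentration, and claim detection of 0.25 ng/mL only if that increment clears roughly three standard deviations of the unspiked serum. Total HER-2 measurements and selectivity across different patients' sera would be separate claims.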